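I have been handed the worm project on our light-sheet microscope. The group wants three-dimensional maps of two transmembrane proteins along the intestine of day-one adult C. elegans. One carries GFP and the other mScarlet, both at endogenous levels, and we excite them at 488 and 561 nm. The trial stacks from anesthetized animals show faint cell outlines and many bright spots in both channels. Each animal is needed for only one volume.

Many of those spots will be autofluorescent gut granules. A thin light sheet cannot exclude them, because they lie in the very planes I need, and more laser power brightens them along with the tags.

Since the animals need not survive, I will rinse them, add about 1 ml of 95°C water, cool them promptly and return them to S medium, with no fixative or levamisole. I will try exposures from a few seconds to a minute and keep the shortest that clears the granules. I would have expected heat to ruin the tags, but membrane-anchored reporters generally stay bright and in place while the gut's own fluorescence nearly disappears. Soluble, peripheral membrane, nuclear interior or mitochondrial markers would have to be imaged live.

The evidence comes from small samples, so I need fixed and live siblings, tagged and untagged, at identical settings on this instrument. Untagged worms will show how much glow remains. Granule-free regions of tagged worms will show whether pattern and brightness survive. Heat rounds the lumen, so its shape must come from live stacks.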